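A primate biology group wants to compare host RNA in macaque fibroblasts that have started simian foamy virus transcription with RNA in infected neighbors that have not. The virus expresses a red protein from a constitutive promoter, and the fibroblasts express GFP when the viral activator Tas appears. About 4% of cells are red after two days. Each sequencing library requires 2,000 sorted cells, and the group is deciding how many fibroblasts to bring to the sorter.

Bring at least 500,000 cells per sample, plus an allowance for sorting losses, and plan on only a tenth of red cells being green.

This follows from the two hurdles a cell must clear. It first acquires a genome that expresses the red marker, with probability f. That genome then starts making Tas from a weak internal promoter, with probability p. Silent or defective genomes can clear the first hurdle alone, even in permissive cells.

Sorting N cells therefore yields k = N × f × p double positives, so N = k/(f × p). Here, 2,000/(0.04 × 0.1) gives 500,000. Assuming that half activate would suggest 100,000 cells and supply only a fifth of a library.

The value 0.1 is borrowed from one construct in a human line, so measure f and p in a low-multiplicity pilot for every condition. Treatments that repress the internal promoter will mainly shrink p.

Linking red to Tas would push the overlap toward one, but only by dropping inactive infections into the colorless gate. Repression would then appear as fewer red cells, and the comparison population would be lost.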